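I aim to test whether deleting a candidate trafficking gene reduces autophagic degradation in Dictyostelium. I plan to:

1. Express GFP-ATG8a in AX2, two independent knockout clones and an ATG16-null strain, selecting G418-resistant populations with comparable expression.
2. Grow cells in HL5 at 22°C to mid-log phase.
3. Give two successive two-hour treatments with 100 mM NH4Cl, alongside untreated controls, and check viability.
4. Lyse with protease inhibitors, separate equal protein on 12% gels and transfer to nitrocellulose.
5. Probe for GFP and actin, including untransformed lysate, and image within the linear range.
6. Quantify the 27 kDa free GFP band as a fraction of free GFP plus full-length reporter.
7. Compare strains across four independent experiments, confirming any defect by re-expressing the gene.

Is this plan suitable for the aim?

Let's start with what produces the free GFP band. GFP-ATG8a on the inner autophagosomal membrane reaches the lysosome, where ATG8a is digested faster than the compact GFP barrel. Dictyostelium lysosomes are so acidic that GFP is also destroyed quickly, so untreated cells may show very little fragment even when autophagy is working well.

That bears on the obvious worry, which is that ammonium chloride could block the degradation we want to measure. A dose of 100 mM would be severe for mammalian cells, but in these amoebae we expect it to slow proteolysis enough for GFP to accumulate while cleavage continues. The second treatment helps sustain that effect, and the viability check addresses toxicity. The salt may itself stimulate some autophagy, but every strain receives the same exposure, and we have untreated cells for comparison.

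Could free GFP arise without autophagy, through cleavage in the cytosol or during lysis? Protease inhibitors limit the latter, and the ATG16-null strain shows how much fragment remains when autophagy is severely impaired. Untransformed lysate identifies unrelated bands. Clear separation between AX2 and the null would also show that growth in HL5 provides enough flux without starvation.

We might also worry that reporter abundance drives the result, but we are matching expression and taking a ratio within each lane. A 12% gel easily separates 27 kDa GFP from the roughly 40 kDa fusion. A trafficking mutant could alter lysosomal acidity and therefore GFP survival, although the untreated lanes should help expose that as unusual fragment accumulation. Reduced cleavage would not identify which step has failed, but our aim does not require that. Two clones and rescue address unrelated mutations.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, and that a reduced free GFP fraction in both clones, restored by re-expression, would support a role for the gene in autophagic degradation.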